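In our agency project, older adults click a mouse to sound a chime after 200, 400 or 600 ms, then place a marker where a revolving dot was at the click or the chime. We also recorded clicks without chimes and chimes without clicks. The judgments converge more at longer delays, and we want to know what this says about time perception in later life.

The usual analysis subtracts baseline means and calls the remainder binding, but occasionally answering about the wrong event leaves the same remainder.

To see why, time everything from the click. Baselines fix the densities fA = Normal(bA, vA) and fO = Normal(d + bO, vO) at delay d. With mistake probability p, click judgments follow (1 − p)fA + p·fO, and chime judgments mirror them. Each mean consequently travels p(d + bO − bA) inward. A constant 3% gives roughly 6, 12 and 18 ms here, so growth with delay settles nothing.

Mistakes do, however, predict a small cluster at the other event. Retain every trial and fit that mixture per person by maximum likelihood, alongside the null, p = 0.

For the perceptual competitor, draw 100,000 pairs (A, O) from those densities. Calculate D = O − A − μ, V = vA + vO + 10², and q = cL/[cL + (1 − c)/250], with L the Normal(0, V) density at D. Add D·vA/V to A and subtract D·vO/V from O, using q as either the adjustment's probability or its weight. Fit the prior c with expected delay μ = 0, then free μ.

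Prefer the lowest AIC, leaving margins below about 2.5 undecided.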